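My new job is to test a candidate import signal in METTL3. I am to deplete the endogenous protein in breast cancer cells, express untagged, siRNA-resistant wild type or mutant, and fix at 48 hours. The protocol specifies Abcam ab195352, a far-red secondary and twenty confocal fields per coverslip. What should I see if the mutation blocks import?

My first thought is bright cytoplasm, but that assumes the protein presents the same face wherever it lives. A molecule in different company can have its binding surface enclosed, and seem to vanish. I remember that a bait which captures a protein from lysate can ignore the purified dimer, probably because its site lies between the subunits.

My stranded mutant could likewise acquire partners or a shape that excludes the antibody. I would see dim nuclei with nothing around them, and might call an import mutant unstable.

Whether or not that is the mechanism, I should expect that picture. This antibody is known to stain nuclear METTL3 and largely miss the cytoplasmic pool, even though it passes knockdown validation and sees both on westerns. I will order Proteintech 15073-1-AP and pick the dilution that best separates control from depleted cells in both compartments. Then I will blot fractions with purity markers, and make a tagged mutant to check that anti-tag and anti-METTL3 staining move together.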